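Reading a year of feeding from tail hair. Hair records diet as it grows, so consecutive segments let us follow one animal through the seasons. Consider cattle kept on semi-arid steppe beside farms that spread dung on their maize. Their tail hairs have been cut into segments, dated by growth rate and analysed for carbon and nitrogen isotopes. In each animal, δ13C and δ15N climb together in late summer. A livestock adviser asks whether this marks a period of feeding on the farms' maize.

The usual approach reads the carbon peak as maize and the nitrogen peak as manure. Its flaw is the assumption that wild C4 plants are no higher in δ15N than their C3 neighbours. In grassland like that of semi-arid northern China, they can be about 2‰ higher, with nitrogen-rich forbs such as amaranths higher still. A summer flush of these herbs could produce both peaks.

Begin with the natural offset, D, defined as wild C4 δ15N minus wild C3 δ15N. Collect both kinds from the same unmanured plots, since climate shifts the baseline, and weight species by how much the cattle probably eat. If collecting is impossible and the grassland is comparable, adopt 2.3‰. Repeat the analysis across 1–5‰, and at zero and below.

Next, convert each season's δ13C to a C4 fraction, f, allowing for the difference between diet and hair. Where the C4 and C3 forages have unequal nitrogen concentrations, N4 and N3, use the nitrogen share instead:

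f × N4 / (f × N4 + (1 − f) × N3)

Then make the decisive correction:

Residual = observed δ15N rise − D × (f_summer − f_spring)

Trophic enrichment cancels provided the animal's condition is comparable between seasons. If f moves from 0.1 to 0.5, the default offset predicts about 0.9‰ with no manure at all.

Carry the errors in D, diet and seasonal means into the residual, remembering that one plant species can have a regional standard deviation near 3‰. If the interval spans zero, wild forage is a sufficient explanation, although maize feeding remains possible. If it lies clearly above zero, consider manured fodder alongside dry or dung-enriched pasture and physiological change.

The default rests on limited modern leaf data, and findings elsewhere disagree. Perennial C4 grassland needs its own baseline. Test D against the slope of δ15N on C4 fraction in local wild grazers, and measure the maize itself.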